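Dear student,

A neuroscientist whose two inhibitors both point to internal stores would assume that a calcium rise is explained. But if both are read in cell bodies, calcium entering from outside can be missed, probably because the entry channels sit mainly on the branches.

Someone counting dairy herds given antimicrobials in feed can be similarly reassured when mill invoices match farmers' answers. Both can omit products bought directly from veterinarians. In either field, the second source shares the first one's blind spot. Now consider your project.

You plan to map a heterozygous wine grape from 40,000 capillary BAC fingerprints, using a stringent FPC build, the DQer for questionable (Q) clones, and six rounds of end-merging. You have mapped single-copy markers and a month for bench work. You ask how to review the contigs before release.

Notice that every stage asks whether clones share bands. Asking again cannot expose a convincing false match, any more than another look at cell bodies reveals the branches. The DQer only raises the stringency, so you could release two chromosomes' clones as one verified contig.

Unlike the missing herds, these errors can leave a trace in your existing records: Q clones that outlast the DQer. Such chimeras can form in the initial build and usually withstand even 1e-60, so auditing weak merges would miss them.

Rank the final contigs by Q fraction, beginning above roughly 20%, or twice your average. Because other labs' results are mixed, include random low-Q contigs and late merges to see whether the ranking helps. Test your markers on several clones from each part. If only one clone disagrees, remove it or correct its assignment. Split when at least two anchor to one chromosome and two others to another.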